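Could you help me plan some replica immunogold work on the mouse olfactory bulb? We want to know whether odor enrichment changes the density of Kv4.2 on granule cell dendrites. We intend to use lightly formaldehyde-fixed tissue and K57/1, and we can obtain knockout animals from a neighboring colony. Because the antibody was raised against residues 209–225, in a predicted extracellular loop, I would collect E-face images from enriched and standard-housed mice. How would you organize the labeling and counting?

Replica counts arise when a frozen membrane splits between its leaflets, exposing a protoplasmic P-face and an exoplasmic E-face. Platinum and carbon coat these surfaces, SDS removes most of the tissue, and antibodies bind what the replica retains. Extracellular epitopes are ordinarily detected on the E-face.

K57/1 breaks that expectation in aldehyde-fixed intercalated neurons of the rat and mouse amygdala, where its specific labeling is cytoplasmic and appears on the P-face. Whether the olfactory bulb behaves likewise is unproven, so assume neither face. If it does, an E-face collection would contain only background and could hide any effect of enrichment. Start by letting a pilot choose the face.

1. Prepare wild-type and Kv4.2 knockout bulbs with 1% formaldehyde and 15% of a saturated picric acid solution. Take amygdala from the same animals as a reference.
2. Incubate the SDS-digested replicas with K57/1, starting at 2.5 μg/ml. Label a second set with an antibody to the intracellular C-terminus (residues 454–469) at 1.6 μg/ml.
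3. Image both faces of granule cell dendrites, and calculate particles per square micrometer separately for every face, antibody and genotype.
4. Identify the K57/1 signal that is lost in the knockout and follows the C-terminal antibody's distribution over the cell. This is the decisive step. If that signal is on the P-face, accept it regardless of the immunogen.
5. Corroborate a P-face result with pre-embedding gold on freeze-thawed sections, scoring both sides of the membrane. Fix these with 4% formaldehyde, 0.05% glutaraldehyde and the same picric acid. Agreement establishes where to count, although it cannot establish the channel's topology.
6. Write the validated face into your sampling rules, code the samples to conceal housing, and measure density on that face in both groups.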